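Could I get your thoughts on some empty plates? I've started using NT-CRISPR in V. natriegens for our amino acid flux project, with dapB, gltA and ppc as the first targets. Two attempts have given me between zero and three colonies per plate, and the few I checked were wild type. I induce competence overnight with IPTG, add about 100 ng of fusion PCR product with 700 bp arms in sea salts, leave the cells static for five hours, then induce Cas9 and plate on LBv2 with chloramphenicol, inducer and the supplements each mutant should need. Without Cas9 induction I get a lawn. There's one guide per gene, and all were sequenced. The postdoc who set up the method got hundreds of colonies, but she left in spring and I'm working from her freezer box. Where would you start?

I'd start with the repair DNA, lengthening the arms to about 3 kb. The lawn without induction and near-empty plates with it show that Cas9 and the guides are killing well, and the few wild types are escapers. With all three targets failing, too few cells are probably being transformed, and natural transformation drops steeply with shorter arms. Use 500 ng to 1 µg for now, check that the fusion is mostly full length, and confirm that it lacks the guide's target site.

Next most likely is poor competence, especially with inherited reagents. Make fresh IPTG and sea salts, and streak from frozen stock, avoiding refrigerated plates. Grow for about 16 hours at 30 °C with 100 µM IPTG, then dilute 1:100 into 350 µL of 28 g/L sea salts, with IPTG there too. Keep the static step at 30 °C, then add 1 mL of LBv2 with Cas9 inducer and shake for an hour before plating.

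One experiment should separate these. Repeat an edit that worked for the postdoc, using her guide plasmid and freshly amplified template, with both her arm length and 700 bp, plus a no-DNA control. If only the longer one works, it's the arms. Alongside, give one of your own strains a long-armed resistance cassette for a neutral site and select without inducing Cas9. No transformants there means a competence problem, so sequence the whole plasmid, particularly tfoX, if fresh reagents don't fix it.

If the controls work and your targets still fail, look at mutant recovery. I'd troubleshoot with ppc or gltA, adding succinate or glutamate respectively, and keep plates for two or three days to catch small colonies.

Treat dapB separately, as it will probably fail even once editing works. Added DAP doesn't appear to rescue loss of DAP synthesis in V. natriegens, possibly because uptake is poor. Use an inducible knockdown, or first supply dapB on a compatible plasmid, without the guide's target site or the arms, then delete and screen by PCR. Editing an empty vector strain on DAP alongside will show whether you need that copy.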